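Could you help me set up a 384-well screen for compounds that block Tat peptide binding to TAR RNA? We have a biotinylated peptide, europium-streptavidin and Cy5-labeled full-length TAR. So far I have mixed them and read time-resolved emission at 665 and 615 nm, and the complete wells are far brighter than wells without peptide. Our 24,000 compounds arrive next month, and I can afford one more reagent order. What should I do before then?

The usual approach is to keep the brightest reagents and tune their concentrations, but with Tat and TAR, streptavidin detection can give a largely nonspecific signal that real inhibitors barely reduce. Moving biotin to the RNA is unlikely to help, and full-length TAR adds signal that does not need the binding bulge. Choose reagents by how much signal disappears when binding is disrupted.

1. Order an N-terminally FLAG-tagged peptide covering the binding motif and a few native flanking residues, europium anti-FLAG, and a 31-nucleotide 5′-Cy5 hairpin.
2. Include bulge-deleted RNA with and without dye, arginine-substituted peptide with and without tag, and both unlabeled wild-type partners.
3. Test specificity first, using R = emission at 665 nm / emission at 615 nm. Either labeled mutant should bring R toward the no-peptide background, although mutant RNA may leave some signal. A tenfold excess of wild-type competitor should remove more than half the signal, while unlabeled mutants should do little. If a format fails, change the tag or RNA length.
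4. Cross-titrate peptide and RNA around 50 nM each. Then titrate antibody around 2.5 nM, since too much lowers the signal. Roughly five to ten times background is enough.
5. Incubate the partners with compounds for 30 minutes, add antibody, and read 30 minutes later.
6. Calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| from uninhibited and competitor-treated wells. Screen once it exceeds 0.5.
7. Confirm hits by gel shift, then measure Tat-dependent transcription, Tat-independent transcription and viability in cells. Expect few to survive, and suspect another target if cellular potency far exceeds biochemical potency.

The evidence against streptavidin comes from one binding pair in one buffer, so put your current reagents through step 3 too. Keep them only if they pass.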